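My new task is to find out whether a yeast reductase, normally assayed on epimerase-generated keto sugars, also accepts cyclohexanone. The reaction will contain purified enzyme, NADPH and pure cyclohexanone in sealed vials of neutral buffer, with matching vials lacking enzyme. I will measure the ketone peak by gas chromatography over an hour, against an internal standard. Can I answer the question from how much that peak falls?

Falling peaks would worry me in an epimerase-generated mixture, where consuming one epimer can draw down the others and inflate the substrate count. There I would have to assign substrates from products. Here, though, I am offering one pure, stable compound with no epimers to drain into. The vials without enzyme will cover evaporation and other background loss. Disappearance is therefore a sound measure of turnover. I will normalise to the internal standard, subtract the control's loss, and call cyclohexanone a substrate if it clearly falls further with enzyme.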